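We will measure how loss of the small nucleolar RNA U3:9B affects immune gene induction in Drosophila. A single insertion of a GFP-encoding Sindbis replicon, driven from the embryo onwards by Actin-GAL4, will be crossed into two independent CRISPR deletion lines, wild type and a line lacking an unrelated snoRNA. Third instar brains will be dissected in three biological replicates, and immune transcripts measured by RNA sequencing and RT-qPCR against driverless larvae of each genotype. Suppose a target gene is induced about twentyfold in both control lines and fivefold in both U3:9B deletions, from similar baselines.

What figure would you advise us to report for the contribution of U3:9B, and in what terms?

Report that loss of U3:9B reduces induction of this gene about fourfold, from twentyfold to fivefold, leaving roughly 25% of the control induced level. Give each deletion separately, with confidence intervals, and describe U3:9B as required for full induction.

Could the mutants simply receive a weaker stimulus? Background variation would have to lower replicon expression substantially in both independent deletions while sparing both controls, despite an identical insertion and driver. That is unlikely, and weakened antiviral defence would tend to raise replicon levels. Your sequencing will also supply replicon counts to report alongside. Similar baselines make the fold changes comparable, and the remaining fivefold response shows that some induction persists without U3:9B.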